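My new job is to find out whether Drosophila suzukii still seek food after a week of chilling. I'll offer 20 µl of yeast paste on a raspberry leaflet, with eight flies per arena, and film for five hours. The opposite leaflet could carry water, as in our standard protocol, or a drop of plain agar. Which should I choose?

Offering food also means placing an object, and the act of supplying something can produce effects that get attributed to the thing supplied. I remember those vortices that look surfactant-driven, but arise from the acid and base feeds even when no surfactant is made.

My equivalent of the feeds is a lasting, damp bump. Flies with no appetite might still investigate it, and I'd wrongly report that food seeking survives chilling.

Agar, then. This species visits and lingers at it far more than at water, so water risks too low a baseline. I'll put 20 µl of unsweetened, undyed, preservative-free gel opposite the yeast, after checking that it lasts five hours. I can't assume how chilled flies treat it, so I'll also run agar against water, and analyse that pairing separately.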